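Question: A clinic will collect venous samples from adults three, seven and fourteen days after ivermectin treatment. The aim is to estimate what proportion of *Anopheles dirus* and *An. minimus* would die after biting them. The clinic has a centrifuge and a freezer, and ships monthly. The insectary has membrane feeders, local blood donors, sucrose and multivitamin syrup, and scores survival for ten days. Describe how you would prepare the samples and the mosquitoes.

Answer: The delay means that something storable must represent the real exposure, and the long observation invites extra care of the test animals. It is tempting to judge both choices by whether controls thrive. Yet a choice can alter the effect of a treatment while doing no harm in its absence.

Frozen whole blood fails visibly, as few females will feed on it. Plasma gives normal feeding and control survival, but at equal ivermectin concentrations it understates killing of *An. dirus* and overstates killing of *An. minimus*. This reversal is unexplained, so neither the size nor the direction can be transferred between species. Vitamins given up to the fast would further undervalue treatment against *An. dirus*, by raising its LC50.

I would separate and freeze plasma at the clinic, then add fresh, compatible red cells to a hematocrit of about 0.45 before feeding. Meal concentration is then plasma concentration × 0.55. Since reconstituted blood has yet to be shown equivalent to fresh, I would compare the two in both species at matched concentrations that kill only some females.

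Adults would receive 5% syrup with 5% sucrose for only their first 48 hours, which appears to reduce control deaths while avoiding most of the LC50 rise. An initial sucrose-only group would test this. They would then have 10% sucrose, water alone for 16–20 hours before feeding at 5–7 days old, and 10% sucrose throughout scoring.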